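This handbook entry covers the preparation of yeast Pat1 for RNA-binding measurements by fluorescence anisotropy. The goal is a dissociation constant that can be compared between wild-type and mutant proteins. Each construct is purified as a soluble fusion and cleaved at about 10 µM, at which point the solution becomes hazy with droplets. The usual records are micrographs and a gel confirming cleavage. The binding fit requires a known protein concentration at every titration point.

Screen arginine as the solubilizing additive, and add it within an hour of droplets appearing. Pat1 condensates resist salt and glycerol and form below 1 µM. Salting, diluting and spinning can therefore remove protein, and unnoticed losses make binding look weaker than it is.

1. Leave most of each stock tagged, so that a failed test costs little. Cleave aliquots at working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Acidic buffer tends to strengthen condensation.
2. Promptly add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, keeping protein concentration equal. Include high salt and glycerol for comparison. Do not wait overnight, since older condensates need more arginine and may become irrecoverable.
3. Inspect by microscopy, spin and run a gel. Calculate soluble fraction = supernatant band intensity / band intensity of an equal unspun volume. Choose the lowest concentration giving nearly complete recovery. These amounts are starting points drawn from imaging of a few proteins, so check every mutant.
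4. For scarce protein, cleave directly in that additive after confirming that the protease works there. Keep it present through chromatography and clarification, because removal can restart condensation.
5. To purify by condensation instead, first confirm that a trial pellet redissolves. Cleave without additive, pellet promptly, rinse briefly and resuspend immediately in arginine, allowing for more if the stock is concentrated. Clarify, and save all fractions until you locate the protein.
6. Check oligomer mass and aggregates, ideally also comparing activity with protein that never condensed. Clear solutions can contain misfolded protein. For mass photometry, dilute at the last moment and match arginine in the blank and calibrants.
7. Measure the stock concentration and titrate that day, holding arginine constant and checking that droplets have not returned. Repeat at a second residual concentration, because arginine may weaken native interactions and shift the dissociation constant.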